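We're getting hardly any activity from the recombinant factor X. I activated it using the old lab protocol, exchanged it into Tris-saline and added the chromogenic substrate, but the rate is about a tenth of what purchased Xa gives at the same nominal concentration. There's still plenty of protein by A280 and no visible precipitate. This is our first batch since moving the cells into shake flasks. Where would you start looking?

I'd check whether it actually activated, and whether vitamin K made it into the shake-flask medium. My best bet is undercarboxylated factor X. Cleaving a small chromogenic substrate barely depends on the Gla domain, but activation by RVV-X or tissue factor/VIIa does, and A280 counts leftover zymogen too.

Run samples from before and after activation beside purchased Xa, reduced and unreduced. The heavy chain should drop by roughly 10 kDa. Activate some plasma-derived X in parallel if you can.

If only yours resists activation, make another batch with about 5 µg/mL vitamin K1, protected from light. High expression can overwhelm both carboxylation and propeptide removal, so you may also need lower expression or furin coexpression. More activator for longer may rescue this batch for chromogenic work, but not for clotting assays.

If neither activates, replace the activator and make sure there is about 5 mM calcium, with no EDTA or citrate carried over.

If yours is fully cleaved, assay before and after buffer exchange, looking for losses or residual benzamidine if you used it. Dilute both enzymes in the same buffer with 0.1% BSA to limit adsorption, and shorten the activation if you see smaller degradation fragments. Should the gap persist, an active-site titration will tell you how much working enzyme you have.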